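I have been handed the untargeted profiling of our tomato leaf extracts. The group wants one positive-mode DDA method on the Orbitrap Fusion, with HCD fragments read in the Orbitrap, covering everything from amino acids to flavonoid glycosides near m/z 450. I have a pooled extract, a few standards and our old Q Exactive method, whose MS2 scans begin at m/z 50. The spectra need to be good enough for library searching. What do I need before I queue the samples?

A straight copy could understate the heavy fragments of precursors above about m/z 250, costing me flavonoid matches. The Fusion poorly detects HCD fragments beyond roughly five times the first mass, although 50 works on a Q Exactive. I will start at 85, reaching about 425, and collect smaller fragments in a separate scan from 50 for precursors below 250. Other labs report mixed results, so I will first run a glycoside standard from 50, 85 and 100 at constant collision energy and ion filling, checking whether its heavy ions gain absolute intensity.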